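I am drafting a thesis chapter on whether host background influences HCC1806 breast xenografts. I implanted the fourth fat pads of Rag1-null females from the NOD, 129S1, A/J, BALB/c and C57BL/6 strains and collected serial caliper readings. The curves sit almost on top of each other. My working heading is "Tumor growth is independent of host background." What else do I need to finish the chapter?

The usual approach is to compare strains at the tumor's natural site and generalize, but the fat pad can mask differences that emerge subcutaneously. Switching entirely to the flank also risks missing something, since a stromal gene's effect may appear only in the fat pad. Both cautions come from MDA-MB-231 and need checking in HCC1806.

Pilot the flank for timing and variance, then run both sites together. If space is short, retain NOD, BALB/c and C57BL/6. Assign age-matched females randomly to sites within strain, starting with 2.5 million cells in 100 µL of PBS and no Matrigel. Calculate length × width²/2 for up to four weeks, making the main comparison around day 21, or earlier if tumors approach 500 mm³.

Use a mixed model of log volume with strain, site, time and all interactions, treating mouse as random. Test strain by site and present site-specific ratios with confidence intervals. Flank NOD versus C57BL/6 is your sensitivity check.

For now, change the heading to "No strain difference was detected in the fat pad," and specify dose and duration.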